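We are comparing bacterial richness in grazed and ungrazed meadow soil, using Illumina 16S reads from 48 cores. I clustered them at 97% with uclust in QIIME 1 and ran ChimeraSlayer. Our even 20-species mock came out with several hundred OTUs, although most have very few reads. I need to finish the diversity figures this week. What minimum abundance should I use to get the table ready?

Start mildly, because a cutoff raised until the mock shows 20 would also erase real, rare soil organisms. Remove non-16S reads before clustering, then drop OTUs with only one or two reads overall and, provisionally, those below 0.005% of all reads. If the mock remains several-fold too rich, as is likely with uclust, inspect its extras. Mosaics of its members indicate missed chimeras, while matches to your soils suggest contamination. Reprocess with UPARSE, mothur or a denoiser, which usually leave far fewer artefacts. Finally, tabulate what each core retains at neighbouring cutoffs, rarefy, and check that any grazing difference persists.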